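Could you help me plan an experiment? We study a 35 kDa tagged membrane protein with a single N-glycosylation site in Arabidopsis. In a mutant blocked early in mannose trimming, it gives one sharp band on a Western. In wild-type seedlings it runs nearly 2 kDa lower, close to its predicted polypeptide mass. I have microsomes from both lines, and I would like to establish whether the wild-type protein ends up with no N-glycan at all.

Start by finding out whether your gel can separate this protein with one sugar from the same protein with none. Predicted mass will not help much, because membrane proteins often migrate anomalously and a heavily trimmed form could lie in the same region.

Your mutant should supply both references. Endo H cuts a high-mannose glycan down to one GlcNAc, whereas PNGase F takes it off entirely. Although the products differ by just 0.2 kDa, the Endo H product can sit visibly higher at your protein's size.

1. Denature both microsome preparations. Try 1% SDS at room temperature if heat makes the protein aggregate.
2. Make untreated, Endo H and PNGase F aliquots of the mutant extract. Add excess nonionic detergent ahead of PNGase F to protect it from SDS, and digest until no starting band remains.
3. Run those three in neighbouring lanes, with untreated wild type immediately after PNGase F. Adjust the loads until the bands are narrow and similarly intense, since a heavy band can cover the gap.
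4. Look for three heights in the mutant lanes. Endo H should remove roughly 1–1.7 kDa, and PNGase F should bring the band a little lower still. This is the deciding check, so repeat it. If the digests merge, a wild-type match cannot distinguish one sugar from none.
5. If they separate consistently, compare wild type with each. Alignment with PNGase F supports the absence of glycan, and a slightly higher position points to a remnant.
6. Digest the wild-type extract with PNGase F as well. Any reproducible drop confirms N-glycan. An unchanged band is inconclusive, because the shift could be too small, and both single GlcNAc stubs and the core α1,3-fucosylated glycans common in plants resist the enzyme.

Single-sugar resolution rests on qualitative evidence from one protein, which is why you need to test it on yours. The asparagine-to-aspartate change made by PNGase F may contribute to the spacing. If you find a remnant, use mass spectrometry or NMR to identify it.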